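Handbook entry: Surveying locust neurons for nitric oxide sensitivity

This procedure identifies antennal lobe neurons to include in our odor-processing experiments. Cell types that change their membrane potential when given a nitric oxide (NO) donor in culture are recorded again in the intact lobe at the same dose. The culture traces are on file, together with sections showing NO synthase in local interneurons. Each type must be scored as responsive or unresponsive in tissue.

Those interneurons make NO, and could already be saturating nearby cells without synapsing on them. Before scoring any type as unresponsive, do the following.

1. Incubate lobes with an NO synthase inhibitor to remove that supply. Run time-matched vehicle controls to account for deterioration.

2. Apply the original donor dose, which bypasses the enzyme. Lengthen incubations until any recovery plateaus, since partial inhibition can conceal it.

3. Compare after-minus-before voltages between groups. Recovery toward the culture value supports prior saturation.

4. Test each type, because intermittent release may leave some unsaturated.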